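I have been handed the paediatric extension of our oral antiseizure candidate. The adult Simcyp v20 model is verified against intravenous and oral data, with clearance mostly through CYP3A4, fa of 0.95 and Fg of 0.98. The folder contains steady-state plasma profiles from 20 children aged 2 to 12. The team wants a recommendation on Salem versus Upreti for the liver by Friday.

Can I simply swap the hepatic option? I know that v20 changes the intestine along with it, giving Salem a maturing curve and Upreti none. For something like oral tacrolimus, which loses most of its absorbed dose in the gut wall, I would have to vary that curve independently.

Our Fg is 0.98, however, so the gut removes just 2%. Doubling its activity would bring Fg to about 0.96, and abolishing it would give 1. Either moves AUC by about 2%, which is too little to affect my recommendation. The plain swap will do.

I will run both options with their default gut settings and the same CYP3A5 ontogeny, then confirm that more liver enzyme gives lower exposure. For AUC, Cmax and trough, I will compute FE = predicted/observed, bias as 10^mean(log10 FE) and overall error as 10^mean(|log10 FE|). I want that error within 2, preferably within 1.25, with little slope when I regress FE on age.

Other groups' findings on these functions are mixed, so I will base Friday's recommendation on how each performs in our own children.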